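Dear colleague,

A hasty reader takes a bright signal in a vesicle fusion assay to mean plenty of fusion. Yet swap which of the two vesicle populations carries which fluorescent probes, and the signal can become faint, possibly in part because proteins move dyes without fusing anything. Replicates miss this, since they all use the same labelling.

Repetition tests only what you allow to vary, which brings me to your project.

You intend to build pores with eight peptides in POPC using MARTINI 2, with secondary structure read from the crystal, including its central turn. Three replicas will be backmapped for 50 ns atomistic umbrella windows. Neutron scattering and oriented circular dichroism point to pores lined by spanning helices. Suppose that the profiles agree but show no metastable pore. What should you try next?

Your replicas would all descend from one setup decision, and any bias in it would recur faithfully in each. Your residue assignment is the counterpart of the labelling scheme. A turn becomes a coarse-grained hinge, which can admit U-shaped peptides to the pore. These outlast short atomistic windows and can add tens of kJ/mol, erasing the pore's minimum while everything looks converged. You might blame the force field, or buy more replicas to no purpose.

Neither labelling scheme has a special claim to be right, but your experiments do support a starting shape. Go back to MARTINI and make the helix continuous, kink included. Hold the defect for 5 µs at a nucleation coordinate of 0.7 before widening it. Experience varies between labs, so check both preparations by counting U shapes on either side of backmapping. If the hinge is responsible, the rebuild should have fewer, and a cheaper pore. Report the two profiles separately.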